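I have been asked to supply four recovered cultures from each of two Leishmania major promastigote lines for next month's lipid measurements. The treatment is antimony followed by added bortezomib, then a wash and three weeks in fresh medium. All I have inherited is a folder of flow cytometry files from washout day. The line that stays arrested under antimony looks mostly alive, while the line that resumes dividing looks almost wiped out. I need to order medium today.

My instinct is to give the battered line the spare flasks, but what did the cytometer measure? It saw intact membranes and leftover GFP. Arrested cells can show both without ever dividing again, even after a reversible inhibitor, whereas a handful of competent cells can repopulate a flask. The recovery ranking could be reversed.

What I need is p, the fraction of independent cultures regrown by day 21, for each line on this exact schedule. I will pilot that alongside antimony-only controls, record absolute counts, look weekly for multiplying swimmers, passage the positives and calculate binomial intervals.

For today's order, I will guess 0.25 for the arrested line and 0.9 for the other. Those are poorly supported figures from another species, so my pilot must replace them. Sixteen flasks at 0.25 yield four recoveries on average, but reach that target only about 60% of the time. Requiring P[Binomial(n, p) ≥ 4] ≥ 0.90 gives 25 flasks, against five for the other line. I will order extra in case p is lower, and keep the negatives past day 21.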